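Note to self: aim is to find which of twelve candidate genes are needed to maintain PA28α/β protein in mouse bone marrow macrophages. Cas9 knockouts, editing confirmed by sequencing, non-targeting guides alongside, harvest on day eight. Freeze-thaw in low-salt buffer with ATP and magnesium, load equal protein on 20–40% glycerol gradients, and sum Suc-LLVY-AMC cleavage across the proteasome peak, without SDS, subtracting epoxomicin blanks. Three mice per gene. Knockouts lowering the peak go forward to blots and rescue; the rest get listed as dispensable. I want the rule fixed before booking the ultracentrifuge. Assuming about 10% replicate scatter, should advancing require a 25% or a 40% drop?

With 10% scatter and three mice per group, the standard error of a knockout-control difference is about 8%. A 25% drop is about three standard errors and a 40% drop about five, so 25% would be the reasonable screening threshold if losing PA28α/β reliably lowered the summed peak by substantially more than that.

The assay gives no such assurance. Suc-LLVY-AMC reports the chymotrypsin-like activity of the 20S core, whichever regulator opens its gate. ATP and magnesium preserve 26S proteasomes, which cleave it vigorously without PA28 and may dominate the sum. Low salt helps PA28 stay bound, and omitting SDS avoids artificially opening free cores, but neither makes the signal specific to PA28. Epoxomicin blanks remove other proteases while leaving every form of proteasome in the result. Unbound PA28 is not measured at all. If PA28 supplied a fifth of the peak activity, for example, its complete loss would miss both cutoffs. Reports are mixed on how far cleavage actually falls without PA28. Conversely, a knockout that impaired core or 19S assembly could pass with normal PA28 levels.

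Later blots would catch those false positives, but the false negatives would be listed as dispensable without their PA28 ever being measured. Sequencing and non-targeting guides cannot prevent that, because they establish only that editing occurred and what the baseline is. Meanwhile, the blots already planned for follow-up measure the very quantity of interest, and 36 knockout lysates plus controls fit on a few gels, which is far less work than as many fractionated gradients.

Do not book the ultracentrifuge. Blot whole-cell lysates from all twelve knockouts for PA28α and PA28β on day eight, within the linear range and normalized to total protein, against each mouse's non-targeting control. Advance a gene to rescue if either subunit falls by at least 25% on average and is lower in all three mice. Record the others as showing no detected requirement by day eight at the editing efficiency achieved.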